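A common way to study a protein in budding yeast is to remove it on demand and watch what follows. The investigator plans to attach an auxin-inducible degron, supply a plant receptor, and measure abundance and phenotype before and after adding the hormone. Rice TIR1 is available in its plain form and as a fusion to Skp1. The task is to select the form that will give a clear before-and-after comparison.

Receptor choice balances speed against the starting level. Although designed for efficiency, the fusion depletes C-terminally tagged GFP more slowly: about two hours against 20 minutes in the nucleus, and three hours against two in the cytosol. Plain TIR1, however, costs about 30% of that reporter without auxin, while the fusion preserves it. This ranking is not established for native proteins or N-terminal tags, so it should be tested on each target.

Construct tagged strains with each receptor and with neither, and retain an untagged strain. A workable design uses AID* capped with Cup1 and drives the receptor from the ACS2 promoter. Compare untreated abundance and phenotype first. The untagged and receptor-free strains differ by the tag's effect, and additional loss with a receptor is leak. Then add 1 mM NAA to all strains in early log phase on glucose, sampling nuclear targets closely at first.

An abnormal receptor-free strain calls for trying another tag or terminus. Otherwise, adopt plain TIR1 unless its leak is intolerable, in which case adopt the fusion if it preserves the target and acts soon enough.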